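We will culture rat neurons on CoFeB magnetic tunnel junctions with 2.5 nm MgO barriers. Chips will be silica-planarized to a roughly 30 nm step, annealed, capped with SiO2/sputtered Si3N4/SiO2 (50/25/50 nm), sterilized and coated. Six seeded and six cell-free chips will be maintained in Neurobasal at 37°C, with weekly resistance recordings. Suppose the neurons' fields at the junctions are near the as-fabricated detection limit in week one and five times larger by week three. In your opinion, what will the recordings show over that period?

A fivefold rise from near the detection limit should be measurable, provided the sensors keep their performance. Warm saline could corrode CoFeB and MgO if it reached them, so the question is whether the cap lasts three weeks.

Deposited silica and nitride dissolve slowly near neutral pH at 37°C, very roughly tenths of a nanometre to a couple of nanometres daily. That removes a few to about 40 nm from a 125 nm cap, probably without exposing the nitride, which also resists water and ions. Pinholes and poorly covered edges are quicker routes in, but planarization leaves a step only about a quarter of the cap thickness, and three layers make continuous pinholes uncommon. An occasional junction might fail, whereas erasing the gain would take a roughly fivefold deterioration across the chips. The cell-free chips would reveal such damage as resistance drift or added noise.

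I expect essentially stable baseline resistances in both groups. Seeded chips should show marginal neuronal signals in week one, growing to clear transients around five times the detection limit by week three, while cell-free chips show only background noise.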